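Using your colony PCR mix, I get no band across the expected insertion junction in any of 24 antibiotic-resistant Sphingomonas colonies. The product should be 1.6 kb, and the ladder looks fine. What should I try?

Suspect the PCR first, because Sphingomonas colonies can lyse poorly and their polysaccharide can inhibit amplification. Suspend a speck of young colony in 50 µL water, heat at 98°C for ten minutes, spin, and use 1 µL per 25 µL reaction. Retest four colonies alongside 16S reactions, which give a similarly sized product.

If 16S fails, dilute the lysate tenfold or purify the DNA. If only the junction fails, add 3 to 5% DMSO for the high GC content, extend for two minutes and run an annealing gradient. Recheck primer orientation too.

If it stays blank, amplify the resistance marker, with plasmid and parent controls. Its presence suggests insertion elsewhere or plasmid carryover, so restreak and sequence. Its absence means background resistance, so retitrate selection, avoiding streptomycin, which most Sphingomonas naturally resist.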